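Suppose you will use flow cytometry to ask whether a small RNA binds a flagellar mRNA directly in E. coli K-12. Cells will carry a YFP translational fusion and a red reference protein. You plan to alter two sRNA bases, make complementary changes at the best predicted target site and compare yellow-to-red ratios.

1. Would failed rescue exclude pairing?

No. One overexpressed OxyS mutant pairs directly with nusG, yet represses its reporter only when two matching sites are both compensated. Your pair would need testing.

2. What should follow a failure?

Confirm that the mutant accumulates, then search nearby for another match to the mutated segment. Compensate the sites singly and together.

3. How do you decide?

Compare both sRNAs against each reporter's own empty-vector ratio. If any altered reporter responds only to mutant, and the original only to wild-type, accept direct pairing.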